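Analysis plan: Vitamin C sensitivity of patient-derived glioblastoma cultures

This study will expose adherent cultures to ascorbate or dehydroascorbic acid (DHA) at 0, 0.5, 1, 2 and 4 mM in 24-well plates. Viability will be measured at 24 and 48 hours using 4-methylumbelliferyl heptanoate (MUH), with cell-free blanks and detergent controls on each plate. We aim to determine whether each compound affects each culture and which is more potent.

A conventional analysis would classify a compound as inactive if MUH fluorescence stayed near control. That rule could misclassify DHA, because total esterase activity can remain steady despite a shortfall of up to roughly half in cell protein. We will therefore pair every MUH reading with sulforhodamine B (SRB) staining of the same well.

**Measurements.** Each time point will have its own plate, seeded so that untreated wells remain within both linear ranges. Parallel wells will be imaged and counted repeatedly, beginning before dosing.

After a PBS wash, assay wells will receive 100 µg/mL MUH in medium lacking serum and phenol red for 45 minutes at 37 °C. Fluorescence will be recorded with excitation at 355 nm and emission at 460 nm.

Wells will immediately receive two cold PBS washes, followed by 10% trichloroacetic acid for 30 minutes at 4 °C. After four water rinses and drying, they will be stained for 20 minutes with 0.4% SRB in 1% acetic acid, rinsed in 1% acetic acid and dried again. Dye dissolved in 10 mM Tris base will be quantified as absorbance at 520 nm minus that at 620 nm.

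**Calculation.** Both assays will be reported for every culture, dose and time as 100 × (treated − blank) / (untreated − blank).

**Decisions.** If SRB and counts decrease while MUH does not, SRB and counts will determine activity and potency ranking. Close replicates, successful detergent controls and agreement for ascorbate will not count as validation of a negative DHA result. Flat MUH readings lacking a second measurement will remain provisional until repeated. Any claim of killing will require dead-cell staining, since growth may simply have slowed.

**Limitations.** The discrepancy has limited supporting evidence and no confirmed mechanism, so we will assess it separately in each culture. Follow-up work may use MUH alone wherever it matches counts.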